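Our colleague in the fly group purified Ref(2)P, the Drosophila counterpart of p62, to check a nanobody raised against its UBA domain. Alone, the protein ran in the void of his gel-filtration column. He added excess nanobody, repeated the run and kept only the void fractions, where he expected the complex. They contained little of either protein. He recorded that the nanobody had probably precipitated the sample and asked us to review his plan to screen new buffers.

The missing protein may have been in the fractions he discarded. A UBA nanobody can disrupt p62 oligomers while leaving the PB1 domain intact, and the drop in size far outweighs the roughly 13 kDa it adds. That is known for just one nanobody, so it needs checking with the fly protein.

Before changing buffers, he should repeat the run and collect continuously from the void through the free-nanobody peak. He needs separate runs of wild type, nanobody and a PB1 mutant verified to be assembly-defective, analogous to p62 K7A/D69A. The mutant marks where to look, since disordered regions make globular standards misleading.

He should then titrate nanobody to excess over subunits, keeping free nanobody well above the dissociation constant. Full-length Ref(2)P reappearing at or slightly before the mutant's position would indicate disassembly. Fragments would suggest proteolysis, and protein in a pellet spun down before injection would support precipitation. Counting large particles by negative-stain electron microscopy provides an independent check. If the binder is disruptive, a degrader made from it may clear only densely clustered cargo.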